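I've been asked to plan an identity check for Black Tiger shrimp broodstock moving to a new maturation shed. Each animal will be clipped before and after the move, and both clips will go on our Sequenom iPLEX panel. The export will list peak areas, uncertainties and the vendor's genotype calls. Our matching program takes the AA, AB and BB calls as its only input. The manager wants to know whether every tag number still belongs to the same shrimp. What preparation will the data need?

My first thought is whether the uncertainty columns belong in the calculation. With this species and platform, they do when peak areas are turned into continuous allelic proportions. Taking each uncertainty off its area can make homozygote clusters much tighter and leaves heterozygotes nearly where they were. If I were estimating pool frequencies, I would do that and then calibrate on all three genotype means, since homozygotes can remain well away from 0 and 1.

But the matching program reads only the vendor's calls. I won't be computing a proportion at any stage, and an AB will reach the program as AB whatever I do to the area columns afterwards. Adjusting them couldn't alter a single match.

So the uncertainties keep their ordinary role in quality control. I'll use them to flag poor assays, mark failed calls as missing, and compare each pair of clips at the SNPs called in both. Matching pairs will keep their records, and animals with conflicting profiles will be clipped again.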